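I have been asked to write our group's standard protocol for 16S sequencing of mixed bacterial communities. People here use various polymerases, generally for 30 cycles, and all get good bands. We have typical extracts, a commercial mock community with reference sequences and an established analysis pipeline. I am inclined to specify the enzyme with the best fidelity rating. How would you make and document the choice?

Base it on how many chimeras each enzyme makes. Fidelity ratings describe wrong bases, whereas chimeras come from incomplete products priming on related templates. An enzyme with half the base errors can produce nearly ten times the chimeras. Denoising then removes around ninety percent of base errors, while many chimeras get past the callers.

1. Pick candidates. Include your working enzymes, and consider KAPA HiFi and AccuPrime, which may form considerably fewer chimeras than Q5 or Phusion. KAPA is promising at high cycle numbers but can give poor yields and plentiful primer dimers. AccuPrime is a practical alternative.

2. Amplify the mock and several typical extracts with each candidate at 30 cycles and at lower numbers, such as 20 and 25. Note usable yield, then sequence.

3. Generate every two-parent chimera that the mock references could form. Before any chimera removal, flag mock reads at least three bases closer to one of these than to any single reference.

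4. Calculate the key figure for each condition: chimera percentage = 100 × flagged reads / total reads.

5. Using only unflagged reads, divide erroneous bases by total bases, both before and after denoising. This keeps chimeras from being counted as copying errors.

6. Put the same mock reads through your routine caller and record the fraction of flagged reads it catches. A small amount removed may just mean weak detection.

7. Choose on chimera percentage, denoised error and yield. Specify the fewest cycles that provide enough product, because extra cycles increase both artefacts.

8. Record these values as your quality baseline, and establish it again after any change.

The suggested ranking has thin support, confined to V4, and does not disentangle enzymes from buffers or cycling conditions. Gaps may differ in diverse samples, and another formulation under the same brand needs its own test.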